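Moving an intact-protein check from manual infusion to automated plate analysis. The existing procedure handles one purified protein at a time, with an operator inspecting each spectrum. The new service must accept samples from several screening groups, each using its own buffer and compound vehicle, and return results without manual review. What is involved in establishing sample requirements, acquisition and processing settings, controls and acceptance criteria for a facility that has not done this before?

I'd build it around LC-MS with online desalting, because differing buffers and vehicles alter signal and charge envelopes. Start with a C4 column at 60 °C, a five-minute water/acetonitrile gradient with 0.1% formic acid, and salts diverted to waste.

Require the sequence, expected modifications and full buffer composition. Ask for 1 to 10 µM protein, at most 1% DMSO after dilution, and no PEG or detergents unless validated. Use broad charge ranges and protein-specific deconvolution windows.

Each plate needs blanks, a bracketing protein standard, and each group's protein in matched vehicle. Reasonable starting criteria are mass within 2 Da below 30 kDa, five consecutive charge states, signal-to-noise above 10 and carryover below 1%.

Validate against manual review on several plates per group, including deliberately bad samples, and automatically report inadequate data as inconclusive.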